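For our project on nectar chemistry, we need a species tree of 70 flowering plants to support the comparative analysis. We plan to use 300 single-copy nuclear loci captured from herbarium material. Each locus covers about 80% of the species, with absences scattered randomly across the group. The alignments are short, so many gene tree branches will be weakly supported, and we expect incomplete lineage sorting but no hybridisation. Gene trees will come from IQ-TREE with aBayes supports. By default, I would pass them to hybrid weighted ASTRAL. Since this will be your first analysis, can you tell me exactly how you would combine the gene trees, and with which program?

Incomplete lineage sorting without hybridisation calls for a coalescent summary method, and the main difficulty here is gene tree error from short alignments. Hybrid weighted ASTRAL addresses this by reducing the influence of quartets with weak support or long terminal branches. Collapsing weak branches beforehand would add an arbitrary threshold and discard information that the weighting already handles.

Missing data pose little threat. Each locus contains about 56 species, and with random absences any four species occur together in about 41% of loci, or roughly 120 gene trees. Herbarium drying and storage damage DNA, but the resulting scattered errors mostly lengthen terminal branches, which the length weighting discounts.

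The support values need closer attention because they enter the calculation as weights. An aBayes value compares three resolutions of a branch, so an uninformative branch scores about one third. Reading these values on a scale from zero to one would give arbitrary resolutions substantial weight, and this dataset will contain many of them. The minimum must therefore be set to 0.333 and the maximum to 1. IQ-TREE can also write aBayes values after a slash, alone or alongside other supports, so each label should be reduced to the bare aBayes number for reliable parsing.

The 300 maximum likelihood trees then go into one Newick file, uncollapsed and with branch lengths retained. The program is wASTRAL from the ASTER package, in its default hybrid mode, run as `wastral -x 1 -n 0.333 -i genes.tre -o species.tre`. The flag spellings are from memory, and older releases call the executable `astral-hybrid`. The result carries local posterior supports and is rooted on the outgroup. With the support scale set this way, the proposed method is appropriate, and the remaining risk lies mainly in very short species tree branches that 300 loci may not resolve.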